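An inhibitor's effect includes everything it inhibits, whatever the bottle says. Take GsMTx-4, a peptide that blocks force-sensing channels in platelets. It also dampens an ATP receptor that promotes clotting, so a smaller clot can overstate what force sensing does. You separate them by silencing the receptor first.

Or take TPEN, which biologists add to deprive cells of zinc. It captures copper as well, and an apparent need for zinc may really be a need for copper. There, you test the second suspect directly with a copper-selective reagent.

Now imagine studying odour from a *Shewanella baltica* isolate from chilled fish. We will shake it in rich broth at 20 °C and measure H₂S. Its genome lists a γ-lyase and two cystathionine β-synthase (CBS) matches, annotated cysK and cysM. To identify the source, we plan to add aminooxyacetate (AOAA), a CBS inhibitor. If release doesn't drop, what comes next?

Here again, one reagent is trusted to isolate one activity, although a chemically similar process could contribute its own response. Our counterpart of the receptor and the copper is CysK, a cysteine synthase with the cofactor that AOAA attacks. But CysK consumes sulfide, so blocking it could increase release, and we might wrongly decide that the drug was inactive or the genes irrelevant.

In the related *S. oneidensis*, both 50 μM AOAA and cysK deletion raise H₂S in rich medium, probably by removing one sink. For our isolate, that is a suspicion to check. Delete and complement cysK, then measure density-normalized H₂S with and without 50 μM AOAA. If we're right, deletion should raise release, complementation should restore it, and the drug should add little in the mutant.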